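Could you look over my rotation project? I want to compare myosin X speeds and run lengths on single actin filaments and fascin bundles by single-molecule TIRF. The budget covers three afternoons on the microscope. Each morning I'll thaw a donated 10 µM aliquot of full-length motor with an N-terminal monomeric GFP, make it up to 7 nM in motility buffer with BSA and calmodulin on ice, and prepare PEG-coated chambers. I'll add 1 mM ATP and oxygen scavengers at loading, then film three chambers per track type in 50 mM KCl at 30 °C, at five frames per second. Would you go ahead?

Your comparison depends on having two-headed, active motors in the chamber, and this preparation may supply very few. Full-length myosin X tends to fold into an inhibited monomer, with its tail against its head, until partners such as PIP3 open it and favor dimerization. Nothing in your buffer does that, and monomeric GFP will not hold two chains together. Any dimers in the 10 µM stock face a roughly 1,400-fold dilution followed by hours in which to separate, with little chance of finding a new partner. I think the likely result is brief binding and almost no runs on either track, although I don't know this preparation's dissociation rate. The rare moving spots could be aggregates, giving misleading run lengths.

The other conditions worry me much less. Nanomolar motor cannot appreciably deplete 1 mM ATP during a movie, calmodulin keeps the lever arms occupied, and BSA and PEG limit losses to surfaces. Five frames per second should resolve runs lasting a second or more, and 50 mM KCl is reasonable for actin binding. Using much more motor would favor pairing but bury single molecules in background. The time spent dilute, however, is yours to choose. Does the sample need to reach its new equilibrium before you film it? Concentration sets how many dimers eventually remain, while their dissociation rate sets how quickly the rest disappear. Since I don't know that rate, I cannot rule out a useful window just after dilution. Tail inhibition does not rule it out either, because folding is unlikely to silence every molecule, and even a small active fraction can supply many runs. Testing the native protein is therefore worthwhile before replacing it.

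Keep your bookings, and leave the thawed motor at 10 µM on ice. Once each chamber is ready, make a fresh 7 nM dilution, load it at once and film after the same short delay for both track types. On the first afternoon, compare one chamber with a dilution left for several hours, where fewer runs would suggest that dimers are being lost. Exclude unusually bright moving spots, since they may be aggregates.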